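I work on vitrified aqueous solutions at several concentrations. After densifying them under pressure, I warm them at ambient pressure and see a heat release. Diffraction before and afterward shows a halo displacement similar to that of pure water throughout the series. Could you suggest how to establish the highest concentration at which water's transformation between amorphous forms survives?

Define the limit by where the dense glass loses its separate, lower glass transition. Resemblance to water's end states will tend to put it too high, because solute-rich glasses can produce similar heat and halo shifts through relaxation alone.

Bracket your series with water and a concentrated solution, and pressure-anneal everything so that the dense glass's transition becomes visible. Take each sample just through its first exotherm without crystallizing it. Hold it near 128 K for half an hour, cool it, and measure again.

Two distinct transitions support polyamorphism. A single large one, repeated in both runs and matching your concentrated solution, suggests relaxation. Always inspect the first run, since a strong second-run step around 140 K is compatible with either process.

On both sides of the apparent limit, take diffraction patterns roughly 2 K apart. Look for a jump with two halos present together or a steady slide over about 10 K. Accept a slide as relaxation only if calorimetry agrees, because broad halos merge.

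Different groups obtain different limits, so verify yours for each solute and preparation route.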